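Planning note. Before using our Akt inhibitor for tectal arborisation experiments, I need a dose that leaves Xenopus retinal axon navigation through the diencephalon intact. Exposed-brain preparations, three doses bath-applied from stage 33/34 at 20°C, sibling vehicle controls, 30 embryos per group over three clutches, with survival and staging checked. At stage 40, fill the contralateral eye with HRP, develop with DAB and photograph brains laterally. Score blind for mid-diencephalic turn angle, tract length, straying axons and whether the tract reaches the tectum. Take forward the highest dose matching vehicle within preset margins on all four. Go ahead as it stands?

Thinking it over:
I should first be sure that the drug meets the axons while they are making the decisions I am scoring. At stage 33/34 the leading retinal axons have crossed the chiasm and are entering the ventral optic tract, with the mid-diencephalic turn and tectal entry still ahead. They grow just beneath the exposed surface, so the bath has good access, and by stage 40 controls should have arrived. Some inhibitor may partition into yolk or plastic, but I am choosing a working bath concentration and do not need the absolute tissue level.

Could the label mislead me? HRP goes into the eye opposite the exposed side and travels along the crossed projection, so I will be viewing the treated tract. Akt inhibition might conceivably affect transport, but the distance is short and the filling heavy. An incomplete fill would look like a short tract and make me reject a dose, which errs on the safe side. The unsafe error would be a damaged tract that still passes, so I should ask which axons supply each score. Length and tectal arrival come from those that grow furthest, and the angle comes from those that complete the turn. Suppose half stopped at the turn while the rest carried on normally. None would have strayed, and all four scores could match vehicle. More embryos would not help, and choosing the highest passing dose makes such a partial effect more of a risk.

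That brain should still look different, because its tract would thin beyond the turn. I can measure this on the same blinded photographs, dividing the greatest width beyond the turn by the width at the turn, with landmarks and edge rules fixed on controls. I will do so for every well-filled brain, including those whose tectum is innervated. Width only approximates axon number, so I will also inspect the two widths separately in case spreading has shifted the ratio.

I will not run the plan as it stands. I will add this ratio with its own preset margin and take forward the highest dose that matches sibling vehicle controls on all five measures.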